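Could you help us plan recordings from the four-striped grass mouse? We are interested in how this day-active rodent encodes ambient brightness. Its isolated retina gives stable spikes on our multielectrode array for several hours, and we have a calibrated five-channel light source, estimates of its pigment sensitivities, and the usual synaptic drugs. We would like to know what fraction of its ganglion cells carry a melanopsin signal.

An array reports only spikes, and a weak melanopsin current can probably alter ongoing firing without producing any by itself. In laboratory mice, synaptic blockade may therefore reveal only about a third of candidates. Plan on two classifiers.

1. Use your species' pigment sensitivities to make melanopsin-high and melanopsin-low spectra matched for both cone opsins. Confirm that useful melanopsin contrast remains. Rod excitation may differ only if both lights transiently saturate rods.
2. Dark-adapt for 90 minutes. In drug-free medium, interleave ten 10 s steps per spectrum, with 80 s of darkness between steps.
3. Pass units firing more to the high spectrum during the last 5 s or the 10 s after offset (t-test, p < 0.0025), provided the first 0.5 s shows no equivalent gain. If many units differ at onset, revisit matching and brightness.
4. Add 80 µM DNQX and 130 µM DL-AP4, and verify that 500 ms flashes no longer evoke responses.
5. Present ten 10 s steps at 460 nm, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Slide a 10 s window from onset to 15 s past offset. Pass units whose peak exceeds the preceding 10 s baseline (p < 0.0025).
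6. Divide the number passing **either** test by the number of light-responsive units. This rule matters most, because the tests pick out nearly separate groups and requiring both would leave very few.

Call the cells putative ipRGCs. The spectral test cannot prove intrinsic photosensitivity, and the weakest cells may escape altogether. Reading blockade positives as M1-enriched and spectral-only cells as non-M1 is tentative.

Reports are mixed even for laboratory mice, so check the method in your animal. Melanopsin knockouts are the best control. Without them, compare identical spectra to estimate chance passes, and compare your yield with melanopsin staining, remembering that neither check validates individual cells.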